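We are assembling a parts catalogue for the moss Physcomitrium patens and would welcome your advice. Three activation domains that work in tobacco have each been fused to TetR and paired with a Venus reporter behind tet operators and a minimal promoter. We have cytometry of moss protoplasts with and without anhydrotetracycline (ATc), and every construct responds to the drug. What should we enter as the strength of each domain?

Enter what each domain adds beyond TetR alone, which requires one more construct. The ATc response reflects removal of the complete protein from DNA, including any expression TetR causes. In Plasmodium berghei, that can account for essentially all of a fusion's output, even with a domain that works in a related species. The evidence comes from one reporter design, so find out directly whether moss has such a baseline.

Start by targeting one copy of each fusion, and of domain-free TetR, to the same locus with unchanged promoters and reporter. Check that the proteins accumulate similarly.

Next, measure protoplasts from equally aged tissue, with and without ATc. Wild-type moss supplies autofluorescence, constitutive Venus supplies scale, and an operatorless fusion line tests whether the operators are needed.

Then calculate strength from drug-free means as (fusion − wild type) / (TetR-only − wild type). Where TetR-only barely clears background, list fusion minus TetR-only instead.

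Finally, mark a domain active only if independent experiments show a significant gain over TetR-only. Give ATc repression a separate catalogue field.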